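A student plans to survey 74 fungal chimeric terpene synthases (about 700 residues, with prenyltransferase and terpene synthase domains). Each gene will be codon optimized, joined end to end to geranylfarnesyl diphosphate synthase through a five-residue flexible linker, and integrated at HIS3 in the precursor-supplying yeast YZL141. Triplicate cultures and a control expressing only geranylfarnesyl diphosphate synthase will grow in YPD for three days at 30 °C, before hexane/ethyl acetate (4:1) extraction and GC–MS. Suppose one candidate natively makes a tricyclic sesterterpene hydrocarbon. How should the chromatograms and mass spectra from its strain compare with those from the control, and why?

Geranylfarnesyl diphosphate synthase converts the yeast's C5 precursors into the C25 substrate GFPP. The terpene synthase domain removes diphosphate, guides cyclisation within its pocket and ends the reaction by deprotonation, giving C25H40.

Could the fusion make it release acyclic products instead? That would require distorting the pocket, which lies within an independently folding domain that naturally works tethered to a prenyltransferase. A flexible terminal linker leaves that domain intact, so it may affect yield but is unlikely to change the ring skeleton.

All three candidate cultures should therefore show a new GC peak absent from the control, possibly with minor isomers, since the hydrocarbon extracts readily into hexane/ethyl acetate. Its spectrum should have a molecular ion at m/z 340, with likely fragments at 325 (methyl loss) and, depending on structure, 297 (isopropyl loss). The six degrees of unsaturation fit three rings and three double bonds, although assigning the skeleton requires NMR. Both strains should share yeast metabolites such as squalene and perhaps geranylfarnesol, but only the candidate has the cyclase to make the tricyclic product.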